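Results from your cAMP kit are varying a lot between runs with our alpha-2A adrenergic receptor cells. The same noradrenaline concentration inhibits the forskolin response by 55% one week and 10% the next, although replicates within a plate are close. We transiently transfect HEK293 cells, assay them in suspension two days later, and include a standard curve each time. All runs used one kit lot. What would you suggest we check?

Check transfection efficiency first. Forskolin raises cAMP in every cell, but noradrenaline can only inhibit it through alpha-2A in those that took up the receptor, so a change in that fraction could explain your whole range while leaving replicates tight. Measure the percentage of positive cells each run, by staining a receptor tag or including GFP as a tenth of the DNA. Use one plasmid prep, a fixed DNA-to-reagent ratio and cells at 70 to 80% confluence within a narrow passage range.

Next, compare the forskolin-only wells from your good and poor runs, which you can do with existing data. Calculate inhibition from interpolated cAMP concentrations, since the raw signal is nonlinear. If the poor runs lie near the end of the standard curve, titrate cell number and forskolin (try 1 to 10 µM) to bring them into its central range. Count viable cells each time, harvest with enzyme-free buffer, and keep the time in suspension and any IBMX constant.

The third candidate is the noradrenaline, which oxidises readily. Make dilutions fresh, protect them from light and include about 100 µM ascorbate, also in the controls. It can also raise cAMP through endogenous β2 receptors in HEK293 cells, opposing your signal, and 1 µM propranolol will block that.

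To separate these in one run, test full curves of fresh noradrenaline, with and without propranolol, alongside the more stable alpha-2 agonist UK 14,304. Weak inhibition by both agonists with few positive cells points to transfection. If only noradrenaline is weak, rescue by propranolol implicates β2 receptors, and otherwise you should replace the stock. If the curves turn upward at high doses despite propranolol, use less agonist or receptor DNA, as highly expressed alpha-2A can also couple to Gs.

Should transfection remain variable, freeze one large, validated batch of transfected cells in single-use aliquots, or make a stable line for longer projects.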